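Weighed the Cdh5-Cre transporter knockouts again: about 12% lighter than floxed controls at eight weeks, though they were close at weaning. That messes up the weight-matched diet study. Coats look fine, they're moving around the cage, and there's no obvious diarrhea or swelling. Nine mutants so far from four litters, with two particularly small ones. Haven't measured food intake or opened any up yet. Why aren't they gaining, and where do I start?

My first bet is that they are eating less, since the gap opened on solid food. Check their incisors today, and replot weights by sex and litter, with and without the two smallest, to see whether the whole group is shifted.

- Low intake could reflect bad teeth in those two, or altered appetite if the transporter supplies the brain. Weigh food and mice daily for five days after acclimating them to separate cages, then offer floor mash. Catching up suggests trouble with pellets.
- Poor absorption is next, because Cdh5-Cre also targets intestinal lymphatics, and fat loss needn't cause diarrhea. Collect 48 hours of feces for fat content, then try an oral fat tolerance test and a low-fat diet if it is high.
- Anemia or inflammation is possible because this Cre also deletes in blood cells, so get a blood count.

If those are normal, check urine glucose and move to indirect calorimetry. Body length and composition will separate stunting from leanness. Necropsy one small mutant with a littermate, examining gut and mesentery and checking for deletion outside endothelium, including neurons and gut epithelium. If low intake remains unexplained and sensory neurons normally express your transporter, check nodose and dorsal root ganglion sections for its loss. Constitutive Cdh5-Cre (at least JAX 033055) can recombine in those neurons, which might disturb the gut signals that control feeding. Involve the vet if either small mouse starts losing weight.

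For the diet study, randomize within genotype and sex, and analyze trajectories accounting for baseline weight, since matching would select your least affected mutants. Hold off on high-fat feeding until you have the fecal results.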